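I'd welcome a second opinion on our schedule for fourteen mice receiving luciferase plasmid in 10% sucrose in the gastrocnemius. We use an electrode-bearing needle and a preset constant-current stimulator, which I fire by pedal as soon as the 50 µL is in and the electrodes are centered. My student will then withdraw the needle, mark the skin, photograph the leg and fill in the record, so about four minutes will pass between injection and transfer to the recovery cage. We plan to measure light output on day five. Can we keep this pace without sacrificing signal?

Yes, that pace is fine. Time costs signal in this preparation when it falls between the injection and the pulses. Sucrose lowers the conductance of mouse muscle for only a short while, and with constant current, holding the pulses back for a minute roughly halves expression.

You press the pedal as soon as the bolus is in and the electrodes are centered, so your four minutes come after the pulses. The current passes while conductance is still low and the DNA is freshly delivered. Whether the loss from waiting comes from a weakening field or from DNA dispersing or degrading before it is pulsed, your sequence gives it no time to develop. Conductance will recover while your student takes the photograph, but the electrical treatment is over by then.

Run all fourteen as you describe. Inject, center and press the pedal, then let your student withdraw the needle, mark, photograph and write up at the planned speed. Move each mouse to recovery and image on day five.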